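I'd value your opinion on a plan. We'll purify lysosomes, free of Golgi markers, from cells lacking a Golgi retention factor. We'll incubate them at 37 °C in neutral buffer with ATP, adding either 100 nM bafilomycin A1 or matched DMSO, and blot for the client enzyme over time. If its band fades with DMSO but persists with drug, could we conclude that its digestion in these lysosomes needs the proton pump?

Reply: Solvent damage to the membranes is an obvious worry, but matched DMSO controls for it. You are also assigning a drug's whole effect to one step, which fails if a neighbouring step responds too. The NMDA receptor blocker DL-AP5 has that problem in mild acid, where it also strengthens currents through a separate channel. In intact cells, long bafilomycin treatment can preserve an enzyme in the Golgi, probably by halting its exit, so rescue could reflect failed delivery or failed digestion.

That ambiguity requires ongoing delivery, and your tubes contain no Golgi. The enzyme will have reached the lysosomes before meeting the drug.

So yes, your conclusion would hold. Split one preparation equally, take a starting sample, and normalize each time point to a lysosomal membrane marker. Report slower loss with bafilomycin as pump-dependent digestion in the isolated lysosomes.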